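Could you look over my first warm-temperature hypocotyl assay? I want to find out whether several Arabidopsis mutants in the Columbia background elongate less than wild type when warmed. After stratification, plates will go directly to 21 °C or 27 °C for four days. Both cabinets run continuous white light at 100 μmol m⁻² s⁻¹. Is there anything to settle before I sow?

The usual approach keeps controls short with bright light, but here that lets CRY1 mask most of the warm response. Choose intensity, schedule and day length together. Either dim to about 10 μmol m⁻² s⁻¹, or keep 100, grow everything at 21 °C for four days, then warm half for four more. Either should at least double wild-type length. Eight-hour days can also work in bright light. Expect *cry1* to exceed wild type's percent response under your plan, yet fall below it after dimming or pre-growth. That reversal has limited support, so pilot both genotypes.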